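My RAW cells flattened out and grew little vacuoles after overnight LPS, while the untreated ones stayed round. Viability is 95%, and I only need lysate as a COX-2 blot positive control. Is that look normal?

Yes, that is the normal look of LPS-activated RAW 264.7 cells. They spread, flatten and develop vacuoles, while resting cells stay small and round. With 95% viability, go ahead and harvest, as COX-2 should be strongly induced after overnight treatment.

- Rinse twice with cold PBS and lyse directly in the dish, since activated cells stick firmly. Use about 100 to 150 µL of RIPA with protease inhibitors per well of a six-well plate.
- Scrape, leave on ice for 15 to 30 minutes, and spin at about 14,000 g for 10 minutes at 4°C. Sonicate briefly if the lysate is stringy.
- Start with 10 µg of protein and look for a band at about 70 to 74 kDa, sometimes a doublet because of glycosylation. The signal can be intense, so load less or leave an empty lane beside weak samples.
- Lyse the untreated cells too. A faint or absent band in that lane helps confirm that the induced band is COX-2.

Freeze single-use aliquots in sample buffer at -80°C, and this batch should cover many blots.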